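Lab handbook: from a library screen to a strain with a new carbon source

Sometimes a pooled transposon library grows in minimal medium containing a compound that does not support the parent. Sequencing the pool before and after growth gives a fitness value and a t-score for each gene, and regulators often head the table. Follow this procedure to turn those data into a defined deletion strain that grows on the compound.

Plan on building two single deletions and their double in the same round. Fitness is roughly log2(final abundance/initial abundance), with the typical gene set to zero. When the typical mutant cannot divide, a very poor grower can earn a spectacular value, so deleting the winner alone may disappoint.

1. Screen the target beside an ordinary control and several chemical relatives, some used well by the parent and some poorly. A regulator that is faint on the target may stand out on a relative.

2. Record all regulators exceeding fitness 1 and t-score 4 on the target. Distance behind the winner is no reason for exclusion, because single insertions cannot reveal combined effects.

3. Move up those scoring strongly on relatives but not on the control, since their benefit is specific to this chemistry.

4. Examine adjacent operons and the targets of homologs. An enriched regulator beside catabolic genes depleted in the same condition probably represses them. Seek a pair covering complementary steps, such as activation and oxidation.

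5. Trace the pathway on substrates that support the parent, because a takeover by one mutant can mute enzyme scores on the target.

6. Make in-frame deletions of the top repressor, the best partner, and both. Do not wait for the singles to succeed, since a necessary partner may give no growth alone. Postpone unsupported hits.

7. Compare lag, rate, and final density with the wild type in replicate on the target and every relative. A deletion can help on one compound and harm on another. Keep a single if it does as well as the double.

8. Measure the disappearance of each feedstock component. Retain the sole-carbon tests, because one component may induce enzymes for another.

This procedure only releases pathways that the organism already has. Its evidence is narrow and its mechanism unconfirmed, so treat the two extra strains as an inexpensive bet that step 7 will settle.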